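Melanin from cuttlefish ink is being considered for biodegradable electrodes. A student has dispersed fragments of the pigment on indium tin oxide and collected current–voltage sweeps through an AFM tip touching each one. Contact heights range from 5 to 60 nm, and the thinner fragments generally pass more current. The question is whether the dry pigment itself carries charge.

Assign a slope to melanin only above the height where insulating and conducting reference particles separate on the same instrument. This rule follows from treating the junction as parallel paths.

With the gap defined as h = z(tip in contact) − z(substrate), the current at small bias is approximately

I = [G_particle(h) + G_leak(h)]V.

The fitted slope is therefore dI/dV = G_particle + G_leak, and one sweep cannot separate the terms. Repeating it only reproduces their sum.

If leakage were just tunnelling, the second term would vanish beyond about 2 nm. In practice it can matter up to roughly 20 nm. Laboratories disagree, with some seeing a far shorter reach, so determine it locally.

For an insulator such as vaterite, G_particle is negligible, and its slope traces the leakage. Gold particles confirm that real conduction remains detectable. Measure both dry, across the pigment's heights, with matching substrate, tip type and settings, and plot slope against h.

Where vaterite reaches noise and gold remains high, a clear melanin slope indicates conduction, qualitatively. Thinner fragments remain inconclusive, however large their currents.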